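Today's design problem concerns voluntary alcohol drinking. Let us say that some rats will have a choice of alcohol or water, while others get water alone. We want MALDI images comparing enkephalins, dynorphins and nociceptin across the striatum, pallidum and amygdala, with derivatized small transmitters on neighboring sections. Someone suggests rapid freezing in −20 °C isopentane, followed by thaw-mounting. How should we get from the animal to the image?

The step that matters most comes before the freezer. Follow that suggestion, and many intact peptides will give a half to a sixth of the signal they would give after heat stabilization, even if you start freezing a minute after decapitation. Fragments will be some two to ten times stronger. You will miss nociceptin, and certain proenkephalin peptides will show in the globus pallidus yet vanish from the caudate-putamen.

There are two explanations to weigh: peptidases cleave the peptides after death, or heated tissue releases and ionizes them differently. Cleavage is the clear favorite, with the second perhaps supplying part of the gain. It fits the extra fragments, and it fits the fact that cold only halts enzymes temporarily while 95 °C permanently denatures most of them.

Here is one procedure that works. Put the whole fresh brain into a conductive heat stabilizer and evacuate the holder. One minute after decapitation, start a minimal-compression program at 95 °C. Then move the brain to −80 °C. Cut 12 µm sections, and give the peptide slides a 35-second wash in 45 mL of chloroform. Apply 2,5-dihydroxybenzoic acid at 25 mg/mL in 50% acetonitrile with 0.2% trifluoroacetic acid, and image at 150 µm.

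You may see a little compression, drying or a few small voids, but the images can remain usable at that scale. Before going finer, heat one hemisphere and freeze the other at the same delay, then image them on one slide with a sprayed, isotope-labeled peptide standard. Look for higher parents, lower fragments and adequate morphology.

On the transmitter slides, spray deuterated standards with matching derivatization chemistry and normalize to them. That reduces ion suppression artifacts which root-mean-square normalization leaves in heated tissue.

For our drinkers and our controls alike, then, we heat first and freeze second.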